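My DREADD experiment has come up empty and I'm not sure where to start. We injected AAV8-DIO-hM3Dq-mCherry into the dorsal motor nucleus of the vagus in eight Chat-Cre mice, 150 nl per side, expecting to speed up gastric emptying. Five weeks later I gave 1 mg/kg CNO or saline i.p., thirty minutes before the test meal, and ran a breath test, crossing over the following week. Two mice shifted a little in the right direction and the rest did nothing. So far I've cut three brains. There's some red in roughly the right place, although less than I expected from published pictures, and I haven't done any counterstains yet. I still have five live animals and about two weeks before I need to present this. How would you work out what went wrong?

My best bet is that too few DMV neurons express hM3Dq. I'd work through it in this order:

1. Stain the three cut brains for mCherry and ChAT now, since native fluorescence underestimates this fusion protein. Count double-labeled cells along the DMV, checking for misses into the hypoglossal nucleus just below, which also expresses Cre. Better coverage in responders would support an expression problem.

2. Review the breath curves, especially the early rise. Fast saline emptying leaves little room for acceleration, and the DMV drives both excitatory and inhibitory gastric pathways, so their effects can cancel.

3. This week, if your protocol allows, repeat the crossover with fresh CNO at 3 mg/kg, leaving three days between runs. Include mice without the DREADD to check for off-target effects.

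4. By day eight, perfuse three mice 90 minutes after CNO and two after saline, without a meal. Stain for Fos, mCherry and ChAT.

Sparse or misplaced mCherry means checking coordinates and titer, then injecting at two levels per side. Good expression without Fos points to the CNO or its delivery. Good coverage with Fos points to the assay or biology, so try gastric pressure recording next.

For the talk, plot each mouse's response against DMV coverage, which is informative even if the result stays negative.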